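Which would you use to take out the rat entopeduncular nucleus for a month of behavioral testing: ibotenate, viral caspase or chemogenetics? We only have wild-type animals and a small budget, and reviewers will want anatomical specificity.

I'd use ibotenate, which is cheap, permanent and largely spares the surrounding capsule fibers at low doses. Pilot 100 to 200 nL of 5 to 10 mg/mL in three or four rats, infusing over five minutes through glass and waiting ten. Allow two weeks' recovery with wet mash and daily weighing, since spread into lateral hypothalamus can impair feeding.

For reviewers, include vehicle shams, map lesions blind with NeuN, add a myelin stain and analyze near misses separately.

Caspase needs a second virus supplying Cre in wild types, but is better if you want only habenula-projecting neurons, using retrograde Cre from lateral habenula. Choose chemogenetics only if reversibility matters, because a month of dosing adds cost, controls and uncertain silencing.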